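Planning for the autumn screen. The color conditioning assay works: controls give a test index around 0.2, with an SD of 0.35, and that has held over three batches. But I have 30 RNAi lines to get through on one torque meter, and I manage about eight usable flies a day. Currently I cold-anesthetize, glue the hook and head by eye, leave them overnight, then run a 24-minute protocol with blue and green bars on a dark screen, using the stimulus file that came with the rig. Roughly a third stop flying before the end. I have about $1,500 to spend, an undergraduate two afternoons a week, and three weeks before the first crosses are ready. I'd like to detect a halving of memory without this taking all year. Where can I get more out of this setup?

Spend the three weeks raising the control score. Detecting a halving at 80% power takes about 190 flies per line now, but about 50 if controls reach 0.4 with the same SD.

Check bar height and head pitch first. On black, color memory tends to be best about 20° above the eye's equator, so low bars or upturned heads can weaken it. The gain on your rig is uncertain, so interleave your current stimulus, bars centered at +20°, and whole-arena color that switches by quadrant (plus four identical dark stripes), with 30 flies each.

Buy a micromanipulator, Peltier mounting stage and scaled eyepiece for consistent tethering, and train the undergraduate to mount with heads level. To reduce dropouts, keep chilling brief and provide sucrose and humidity overnight. Try an 18-minute protocol too.

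Then screen 16 flies per line alongside shared controls, and retest the lowest five with 50 fresh flies each. That takes five to six months and will miss some hits. If controls stay at 0.2, screen fewer lines or target near-complete loss.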